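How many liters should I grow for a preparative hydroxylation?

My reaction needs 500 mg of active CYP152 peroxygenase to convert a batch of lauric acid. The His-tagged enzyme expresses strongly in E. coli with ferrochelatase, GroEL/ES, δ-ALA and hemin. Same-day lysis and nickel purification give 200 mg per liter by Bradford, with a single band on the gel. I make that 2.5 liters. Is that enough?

Probably not. Bradford also counts heme-free enzyme, which can be half your protein even with those supplements. You may have only 100 mg of holoenzyme per liter, requiring five liters.

To reduce that, incubate the cleared lysate for 16 hours with 0.02 mg hemin per mg total protein, then spin, purify and desalt. Occupancy should approach 75%, with about 50% more holoenzyme, so provisionally budget 3.5 liters. The gain is not established for every CYP152, so measure heme by pyridine hemochromagen and check activity on a small batch before scaling.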